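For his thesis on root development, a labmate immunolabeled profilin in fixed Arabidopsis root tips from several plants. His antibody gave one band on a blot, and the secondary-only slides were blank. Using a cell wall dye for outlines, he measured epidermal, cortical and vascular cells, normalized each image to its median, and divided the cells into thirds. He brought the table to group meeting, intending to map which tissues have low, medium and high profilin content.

This map could mark a profilin-rich tissue as poor. Even a perfectly specific antibody may stain one cell type weakly, perhaps because a partner protein covers its epitope there. Dividing by the median leaves those cells at the bottom, and adding plants repeats the error.

Our review asked him to test the ordering first. He should label the same roots with a second profilin antibody from a different host, ideally recognizing another region. Both need titration, single-antibody controls and a dye swap. From the background-corrected cell means, A and B, he can compute d = log2(A/median A) − log2(B/median B) for clearly labeled cells in each image, then plot it by tissue and cell size, with confidence intervals across plants.

Most importantly, he should assign thirds separately for each antibody and cross-tabulate them. A tissue difference is credible when both show it and it comfortably exceeds their disagreement. If tissues trade places, the brighter reagent has no special authority, and he needs another measurement, such as proteomics of sorted cells. How often this happens is unknown.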